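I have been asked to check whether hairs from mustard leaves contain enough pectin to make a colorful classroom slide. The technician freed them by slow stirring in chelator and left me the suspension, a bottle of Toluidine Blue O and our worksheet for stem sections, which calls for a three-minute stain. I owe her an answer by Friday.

I should allow about an hour in the dye, in darkness, before judging these hairs. Stirred Arabidopsis trichomes mostly stay pale after five minutes yet color within an hour, while vortexed ones color quickly, probably because damaged walls admit dye sooner. Following the worksheet could thus make me report missing pectin when it is there. I cannot assume mustard has the same timing, so I will stain portions in 0.01% dye for 5, 30, 60 and 120 minutes and adopt a time beyond which the pinkish purple share no longer grows.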